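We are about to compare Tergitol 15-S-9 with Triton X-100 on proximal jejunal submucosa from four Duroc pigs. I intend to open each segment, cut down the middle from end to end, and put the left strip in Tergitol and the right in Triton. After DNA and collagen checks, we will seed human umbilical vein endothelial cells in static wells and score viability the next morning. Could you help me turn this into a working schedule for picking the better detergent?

Giving each detergent half a sheet is the customary way to control for the animal, but here it can select the wrong detergent. Your strips may fall on different regions, one smooth and one wrinkled. Viability on smooth tissue can be roughly 40 percentage points higher after a week. That estimate rests on limited data, but it exceeds the difference between detergents. Your DNA and collagen checks can look fine on both, and using more pigs would only reproduce the bias.

I would schedule the work as follows.

1. Remove the serosa, photograph the sheet and cut lengthwise where the two textures meet.
2. Divide each region into pieces, labeled by pig and region.
3. Randomly allocate each set between Tergitol and Triton, making four groups, and keep the other processing identical.
4. Run your quality checks and seed all groups equally.
5. Continue the cultures for a week, since the order you see the next morning can reverse.
6. Calculate the detergent difference within each pig, separately for each region.

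Adopt the detergent that does better on day 7 in the region you plan to use.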